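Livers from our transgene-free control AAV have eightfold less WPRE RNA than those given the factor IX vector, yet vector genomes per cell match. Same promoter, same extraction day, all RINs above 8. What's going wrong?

Probably nothing is wrong with delivery. My best bet is that the control makes a less stable transcript. Removing the coding sequence can leave a short, poorly translated RNA, or a stray reading frame followed by a long untranslated region that invites nonsense-mediated decay. Also compare the maps, because many factor IX cassettes carry an expression-boosting intron that disappears along with the insert.

The next possibility is a damaged control genome. Short constructs can package as multimers or rearranged forms, and a single DNA amplicon counts these whether or not they express. Sequence the plasmid, run vector DNA on an alkaline gel, and remake the stock if it is defective.

First, though, repeat the RT-qPCR with DNase treatment, no-RT controls and random priming, and measure liver DNA with both promoter and WPRE assays. Then transfect equimolar amounts of the two plasmids into Huh7 cells. If the gap reappears, it is built into the cassette. If it vanishes, suspect the prep. Check that the groups are sex matched too, since male mice generally express more from liver AAV.

If you only need to control for capsid and genome load, an intact vector with matched copies is usable. If RNA burden matters, rebuild it with the same intron and an inactive factor IX. Raising the dose would sacrifice the match you already have.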